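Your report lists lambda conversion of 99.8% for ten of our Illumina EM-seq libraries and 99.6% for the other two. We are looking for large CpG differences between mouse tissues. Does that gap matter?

No, that gap doesn't matter for large CpG differences, and both values indicate good conversion. They correspond to false methylation calls at about 0.2% and 0.4% of unmethylated cytosines. That 0.2 percentage point difference is negligible beside tissue differences of 20 points or more, even if both libraries come from the same tissue. It would only deserve attention if you later studied very low signals, such as non-CpG methylation.

Keep all twelve without correction. Provided coverage is adequate and the pUC19 control shows the usual CpG methylation of roughly 95% or more, go ahead with your comparison.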